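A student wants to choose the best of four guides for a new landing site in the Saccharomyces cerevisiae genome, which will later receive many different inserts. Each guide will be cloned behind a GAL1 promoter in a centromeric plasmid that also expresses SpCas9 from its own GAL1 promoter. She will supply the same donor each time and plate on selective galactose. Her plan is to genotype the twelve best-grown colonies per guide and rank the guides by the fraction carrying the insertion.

Question 1. Will her plan identify the best guide?

It is unlikely to. Her plasmid has two GAL1 promoters, and recombination between them removes the Cas9 cassette without removing the marker. The large colonies arise this way, and only about one in twenty is edited even with a good guide. Twelve large colonies will usually give zero or one positive, so good and poor guides will look much alike.

Question 2. How should she collect the data?

She should sample small colonies for every guide, which is the change that matters most. One suitable procedure is to incubate for 4 days at 30°C on selective plates with 20 g/L galactose, then patch twelve small colonies per guide on that medium for 1–2 days at 30°C. She should run PCR across the landing site, sequence the positives, and divide the number correctly edited by the number of small colonies tested. A good guide can reach nine in ten, while a poor one will still give few or none. The fraction describes small colonies only, and with twelve picks a difference of one or two is too slight to rank on.

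Small size is no evidence against the landing site, since clones with a harmless insertion grow normally once the plasmid is gone.

Question 3. Would the same sampling suit another vector?

With the guide under SNR52 and SpCas9 under a single GAL1 promoter, sizes still vary but do not usefully predict editing, so she would pick regardless of size. If a two-GAL1 Cas12a vector loses its nuclease in the same way, small colonies will be the better choice there too. She could pick them by default and, before a large screen, genotype 8 to 12 of each size from one uncrowded plate, testing several of each for the nuclease cassette. Large colonies missing both cassette and edit, beside edited small ones, would confirm it.

For her present plasmid, she should choose the guide by its performance in small colonies.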